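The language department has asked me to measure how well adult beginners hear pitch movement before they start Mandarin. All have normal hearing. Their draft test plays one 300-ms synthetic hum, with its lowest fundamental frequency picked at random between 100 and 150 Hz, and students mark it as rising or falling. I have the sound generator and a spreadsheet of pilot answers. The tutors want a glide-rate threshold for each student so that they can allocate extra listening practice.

Ordinarily I would pool the rising and falling answers and fit one curve, but that hides a bias. Adults lean toward "rising" for high sounds and "falling" for low ones. Randomizing the pitch does not break the habit, which can move accuracy by tens of percentage points. Steep falls reach so high that they may get called rises.

I will use odd-one-out trials instead. Each gets one random base, and all three hums span base to base × 2^(rate × 0.3), with rate in octaves/s. Students hear a reference, then a copy and a reversal in shuffled order, and pick the one that changed. Overall height now favors neither choice.

I will fit Weibull curves against log rate for each target direction, allowing lapses, and report where the two fitted accuracies, converted to z-scores, sum to 0.77. I have little evidence for language learners, so I will check for opposite accuracy slopes against base and for deteriorating steep falls. If the tutors need actual labeling, I will keep their task with those checks and that low criterion.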